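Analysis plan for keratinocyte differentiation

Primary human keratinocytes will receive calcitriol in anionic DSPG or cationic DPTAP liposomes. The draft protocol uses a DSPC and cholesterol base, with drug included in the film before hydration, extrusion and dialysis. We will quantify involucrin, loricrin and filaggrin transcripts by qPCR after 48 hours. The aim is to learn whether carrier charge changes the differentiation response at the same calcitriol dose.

Both formulations should be made with DOPC in place of DSPC, and dose should be defined by each batch's assayed calcitriol. With either charge, the DSPC base retains around 2% of the drug, against around 60% for DOPC. Size and zeta potential barely distinguish them. Under the draft protocol, weak gene induction could therefore reflect a fiftyfold dosing shortfall.

Calcitriol will be quantified by reversed-phase HPLC at 252 nm. Loading will be reported as the post-dialysis concentration expressed as a percentage of the pre-extrusion concentration. We will also measure lipid, and admit a batch only if keratinocytes tolerate the lipid and volume required for the highest dose. Stored stocks will be measured again before use.

Because better recovery does not guarantee equal activity, a pilot will confirm induction of the vitamin D target CYP24A1, with free calcitriol as the positive control.

Expression will be normalised to reference genes and then to lipid-matched empty liposomes of the same charge. The primary contrast will be DOPC/DSPG versus DOPC/DPTAP, paired by donor, at equal measured calcitriol.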